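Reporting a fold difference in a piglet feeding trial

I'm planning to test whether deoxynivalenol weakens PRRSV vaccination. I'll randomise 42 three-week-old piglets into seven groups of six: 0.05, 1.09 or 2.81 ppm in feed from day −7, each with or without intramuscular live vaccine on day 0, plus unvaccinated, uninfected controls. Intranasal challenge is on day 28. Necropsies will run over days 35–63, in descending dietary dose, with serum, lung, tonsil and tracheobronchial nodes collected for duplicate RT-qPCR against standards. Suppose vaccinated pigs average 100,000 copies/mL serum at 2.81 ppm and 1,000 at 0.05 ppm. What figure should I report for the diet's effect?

The two means differ 100-fold, or 2 log10, but attributing that to diet requires comparable times since challenge. Necropsies on days 35–63 fall 7–35 days after challenge. Descending dose order puts the 2.81 ppm pigs near the start and the 0.05 ppm pigs near the end, roughly three to four weeks apart.

PRRSV viraemia usually peaks within the first week or two and then falls by several logs, often approaching the detection limit by four to five weeks, especially in vaccinated pigs. Producing a 2-log gap over 20–28 days needs a decline of only 0.07–0.10 log10 per day. Ordinary clearance, at roughly 0.1–0.2 log10 per day, could supply all of that or more. The high-dose pigs would therefore be sampled near peak and the low-dose pigs after substantial clearance, even if deoxynivalenol did nothing.

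Statistical adjustment cannot reliably separate the two because day and dose move together. Tonsil and nodes retain virus longer, but their loads also change with time.

No figure for the diet's effect can be reported from this schedule, since the 100-fold difference could be entirely due to sampling day. Instead, bleed all pigs on the same days, such as 3, 7, 10 and 14 after challenge, then necropsy them together or balance every group across necropsy dates. Report same-day geometric mean ratios, and judge weakened vaccination by whether the vaccinated versus unvaccinated difference shrinks as dietary dose rises.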